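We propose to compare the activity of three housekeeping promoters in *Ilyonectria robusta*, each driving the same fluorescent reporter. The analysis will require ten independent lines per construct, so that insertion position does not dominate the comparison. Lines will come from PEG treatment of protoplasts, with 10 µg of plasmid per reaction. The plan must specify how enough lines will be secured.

Replication depends on the buffer sugar. Sorbitol or sucrose at 200 g/L yields few or no transformants in this species, leaving too few lines to compare. We will use 200 g/L mannitol in the Tris and calcium buffer, prepare 40% PEG4000 in that buffer, and recover cells in mannitol medium. If our isolate gives the expected 10–40 transformants per reaction, two reactions per construct should suffice. Yield will be judged by transformant counts, since regeneration can favour the wrong sugar. We will repeat mannitol reactions until each promoter has ten verified lines.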